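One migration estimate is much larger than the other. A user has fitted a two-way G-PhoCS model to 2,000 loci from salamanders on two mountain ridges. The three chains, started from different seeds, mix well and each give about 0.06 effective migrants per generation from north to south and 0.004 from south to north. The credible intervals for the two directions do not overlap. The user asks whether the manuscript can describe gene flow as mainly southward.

Compare the larger estimate with one effective migrant per generation. The relevant scale is Nm = M × θ / 4, where M is the mutation-scaled migration rate and θ belongs to the population receiving migrants. These results are already expressed that way.

Unequal estimates become suspect when either direction rises above roughly 1. Populations are then close to panmixia, which is the probable reason that separate runs can disagree about both the quantity and the direction of gene flow. Such results are reported simply as high gene flow unless replicates and simulations justify more.

Here the larger value is 0.06. Although the boundary is inexact, this is more than tenfold below it, and the chains agree. The salamanders exchange far too few migrants for that concern to apply, so read the posterior in the ordinary way.

Report low, predominantly southward gene flow under the fitted model. Give both directional estimates with their credible intervals, list the values from each chain and include the usual convergence diagnostics. The difference between the two rates needs no further troubleshooting.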